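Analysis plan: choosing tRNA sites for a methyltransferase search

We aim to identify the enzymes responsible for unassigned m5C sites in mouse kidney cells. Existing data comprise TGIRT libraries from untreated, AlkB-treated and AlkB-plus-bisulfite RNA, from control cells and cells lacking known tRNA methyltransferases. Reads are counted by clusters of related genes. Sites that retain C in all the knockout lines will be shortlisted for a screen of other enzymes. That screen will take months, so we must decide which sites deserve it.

Before shortlisting any site, we will establish whether its C reads come from transcripts that encode C. We will list the base in every expressed cluster member and flag C/T mixtures, especially at 20, 20a and 20b. Modified uridines there, notably acp3U, resist AlkB and are often read as C after TGIRT. Such a signal should survive the loss of any cytosine methyltransferase, so our selection rule would favour it and send us looking for an enzyme that need not exist.

Flagged sites will then go through four stages.

**Assignment.** Reads will be allocated using differences elsewhere in the molecule, never the candidate base. Each line's AlkB-only library will supply f, the fraction of transcripts encoding C.

**Background.** U-encoding members in libraries without bisulfite will supply e, their rate of reading as C. We will measure it ourselves because it varies with enzyme and conditions. Comparing untreated and AlkB-only RNA will distinguish persistent mismatches at U, suggesting acp3U, from removable mismatches at C, suggesting m3C. Both can occur in one cluster. For inseparable members, we will examine clusters encoding only U at that position.

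**Decision.** We will model C/(C+T) as approximately f·m + (1−f)·e, with m the conversion-resistant fraction among C-encoding transcripts. A site advances only if retention remains in independently assigned C members or clearly exceeds (1−f)·e. We will not simply divide by f unless e is negligible.

**Context.** We will compare survivors with the established positions 34, 38, 48–50 and 72, and inspect them for runs of unconverted stem cytosines or 5′ effects of trimming leading Ts.

Mixed D-loop sites that fail will be left out of the screen and recorded as likely uridine misincorporation. Any attribution to acp3U will remain provisional without independent evidence such as mass spectrometry. Sites where all expressed members encode C are exempt from this particular concern.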